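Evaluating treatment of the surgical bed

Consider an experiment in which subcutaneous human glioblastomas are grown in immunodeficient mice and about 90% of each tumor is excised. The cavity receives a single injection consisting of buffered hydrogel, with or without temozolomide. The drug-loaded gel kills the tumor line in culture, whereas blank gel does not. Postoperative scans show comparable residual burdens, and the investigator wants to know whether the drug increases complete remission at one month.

Comparing one-month remission rates is standard, although it can fail when unexpanded human T cells are injected beside a tiny remnant, since even control cells may clear most tumors. These animals receive only gel and drug, so that source of background cures is absent. Proceed with remission as the primary endpoint. Randomize after surgery, score animals blind, and compare proportions with Fisher's exact test. For anticipated rates p₁ and p₂, roughly 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² mice per arm gives 80% power at two-sided 5% significance. Confirm small groups with an exact calculation.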